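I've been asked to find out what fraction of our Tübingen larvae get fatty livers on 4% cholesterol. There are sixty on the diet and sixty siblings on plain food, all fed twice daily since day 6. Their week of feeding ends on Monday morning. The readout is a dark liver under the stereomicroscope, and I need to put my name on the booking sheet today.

Monday looks convenient, but I would be counting before many of the livers had darkened, and could overlook as many as a third of the responders. Tuesday would barely improve matters. Opacity becomes much more consistent after two days without food, so I'm booking Wednesday at 10:00.

That puts the last feed at 08:00 on Monday, followed by a move to fresh, food-free water at 10:00 for both groups. I'll tape a note to the tanks so nobody feeds them.

On Wednesday I'll anesthetize the fish, lock the lamp, exposure and white balance, and record a dark or clear call for each. I'll also take mean liver gray over mean adjacent muscle gray, which drops as the liver darkens. The plain-food siblings need to stay clear, or starvation could be contributing. A few fish will go into Oil Red O.

Since this timing hasn't been widely tested, I'll follow some in single wells on all three days. My final fraction will be labeled as fasting-associated steatosis at 48 hours.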